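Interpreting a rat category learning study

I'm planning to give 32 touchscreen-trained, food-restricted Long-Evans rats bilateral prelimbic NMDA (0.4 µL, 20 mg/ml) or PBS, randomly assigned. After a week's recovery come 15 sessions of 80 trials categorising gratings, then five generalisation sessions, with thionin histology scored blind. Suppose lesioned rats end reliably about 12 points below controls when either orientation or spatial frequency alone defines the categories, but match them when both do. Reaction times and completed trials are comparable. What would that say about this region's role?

Let's follow one trial from the grating to the percentage correct. First the rat has to see the pattern, and poor vision could lose information here. But the two-dimensional task uses both orientation and spatial frequency, and lesioned rats handle it normally. A sensory loss big enough to cost 12 points on either feature alone should show up when they are combined.

Next, those features become a category decision. With one relevant dimension, the rat must ignore variation in the other, so any weight given to that distractor turns into errors. With both relevant, spreading attention across them is useful. This is where our tasks differ.

The decision then becomes a touch, and the reward updates the next choice. Clumsiness or weak motivation could divert correct decisions into wrong touches, delays or omissions. Yet both tasks share the movements and food, and reaction times are comparable. Omitted trials could be left out of our final percentage, but comparable completion gives that little room to bias it. A general impairment is therefore a poor explanation.

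Finally, we average the choices. Could a floor or ceiling hide a deficit in the two-dimensional task? Controls would have to sit near chance or near the task's limit throughout. Intermediate accuracy is more likely with these graded categories, and our learning curves will show it directly.

Provided histology places the damage in prelimbic cortex, we can conclude that this region supports category learning when one feature must be selected and another ignored, while being dispensable for combining them under these conditions. Selective attention or rule selection is the likeliest contribution. We should confirm the lesion-by-task interaction, then fit decision boundaries to the generalisation choices, expecting lesioned rats to give more weight to the irrelevant dimension.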